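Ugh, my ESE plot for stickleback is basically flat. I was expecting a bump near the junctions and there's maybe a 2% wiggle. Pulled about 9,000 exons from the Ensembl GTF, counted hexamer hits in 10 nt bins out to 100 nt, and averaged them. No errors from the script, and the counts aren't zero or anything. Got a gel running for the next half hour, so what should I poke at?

Check strand and exon orientation first. If minus-strand exons weren't reverse complemented, half your data are antisense, which can flatten a modest trend. Plot the two strands separately: if only plus shows a bump, re-extract with bedtools getfasta -s and a six-column BED. Also pull the two intronic bases on either side, which should nearly always be AG before the exon and GT after. If they're shifted, remember that BED starts are GTF starts minus one.

If that passes, I'd try these in order:

- Look at exon lengths. A typical internal exon is only about 120 to 130 nt, so going 100 nt in takes you towards the other junction and its enrichment. Assign each position to its nearest end, or use just exons over 200 nt as a quick test. Divide hits by the hexamer start positions actually available in each bin.
- Keep only internal coding exons, from one transcript per gene. A raw GTF pull includes duplicates, UTRs and terminal exons with an end that isn't a junction.
- Plot the two ends separately and drop the three bases nearest each junction, since splice site consensus can drag down the first bin.
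- Check the motif list and the fraction of positions it hits. The 238 human RESCUE-ESE hexamers would match about 6% of positions in random sequence, and somewhat more in exons. A very broad list can wash out the gradient. So might the zebrafish RESCUE-ESE list, if you borrowed it, because it's C-rich and favours amino acids avoided near junctions. Try human RESCUE-ESE or the stricter INT3 set.

The strand split and a length histogram should fit in before your gel finishes. Afterwards, run human internal exons through the same script. If those are flat too, it's the method or the list. If they show the bump, try the hexamers shared by human and zebrafish and use all eligible stickleback exons, with intervals bootstrapped by gene and shuffled motifs as a baseline. These sets are unproven in stickleback, so check that they favour the amino acids enriched near its junctions.

A shallow curve could still be real, because boundary enrichment is modest even in mammals and tends to be weaker where introns are short, as they are in stickleback.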